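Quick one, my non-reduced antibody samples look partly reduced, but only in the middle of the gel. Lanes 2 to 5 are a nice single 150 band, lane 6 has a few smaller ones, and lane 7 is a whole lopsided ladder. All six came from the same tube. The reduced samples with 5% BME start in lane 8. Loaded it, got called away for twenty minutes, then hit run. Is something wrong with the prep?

Your prep is almost certainly fine. BME from lane 8 diffused sideways during the twenty minute wait and partly reduced its neighbors. That's why lane 7 is worst and lopsided, lane 6 is mildly affected, and lanes 2 to 5 from the same tube are intact. The smaller bands are antibody missing one or more chains, plus the freed chains.

Next time, leave two or three lanes between the sets, fill them with nonreducing sample buffer, load the reduced samples last, and start straight away. If you need every lane, use separate gels.

You can trust lanes 2 to 5 today, so only rerun it if you want a tidy figure.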